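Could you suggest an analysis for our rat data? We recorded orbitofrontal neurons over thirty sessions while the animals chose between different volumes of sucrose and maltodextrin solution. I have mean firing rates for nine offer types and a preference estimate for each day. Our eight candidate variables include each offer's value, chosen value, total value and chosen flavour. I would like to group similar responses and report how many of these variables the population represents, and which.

Plan to answer "how many" and "which" separately. Matching clusters to variables ranks sets well, but its top score tends to favour too few. Chosen and total value are correlated, and daily preference shifts broaden clusters, so real groups can merge.

Pool sessions with matching offers and similar preferences. Centre responses and candidates, scale them to unit length, and add sign-flipped responses. Run spherical k-means at several cluster counts, confirming that clustering exceeds that in category-free simulations. For each candidate subset, label responses by their nearest signed variable. Score agreement between labels and clusters with adjusted mutual information (AMI), and list the best subset at every size.

Then obtain the count by regressing responses on candidates, adding variables while each explains at least another 5% of responses. Report the best AMI subset of that size, with the AMI peak as a conservative estimate.

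The peak could miss about half the variables. Evidence for that figure is thin, so simulate known variables with your rats' noise and drift, and count how many return.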